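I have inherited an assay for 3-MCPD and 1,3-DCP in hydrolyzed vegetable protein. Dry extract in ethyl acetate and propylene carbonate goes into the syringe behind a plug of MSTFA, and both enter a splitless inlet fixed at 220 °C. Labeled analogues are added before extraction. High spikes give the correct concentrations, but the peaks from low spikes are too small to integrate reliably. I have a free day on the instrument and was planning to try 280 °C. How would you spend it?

Small peaks with correct ratios arise when an analyte and its labeled analogue are both only partly converted. MSTFA boils near 130 °C and probably escapes your hot liner before reacting fully, so spend the day going cooler.

First, heat equal volumes of standard and MSTFA in an unpierced vial at 70 °C for 60 minutes. This is your reference.

Next, inject 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, using 60 seconds splitless, helium at 1.5 mL/min, a 60 °C oven and a deactivated retention gap. Run four replicates each at 70, 100, 130, 160 and 220 °C.

Divide raw areas by the reference area, correcting to equal injected amounts, and choose by the weaker analyte's yield and precision. Expect an optimum near 100 °C, with yields still below half. Not every laboratory finds this, so trust your scan.

Finally, recalibrate with the same injection, repeat the low spikes and check a blank after the top standard.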